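Dear Tomas,

Platelet aggregometry is meant to measure how strongly blood platelets clump. With one activating peptide, a calcium-containing diluent beats plain saline in rested citrated blood, yet apparently loses in freshly drawn blood. Nobody knows why. The general warning is that a verdict between alternatives may belong to the one setting in which they met.

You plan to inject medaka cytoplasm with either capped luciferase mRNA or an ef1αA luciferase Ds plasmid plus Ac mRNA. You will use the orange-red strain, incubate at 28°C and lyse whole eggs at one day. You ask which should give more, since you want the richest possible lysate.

Read constructs for diluents, and needle position for the age of the blood. Only the logic carries over, but your alternatives also meet in just one setting. Expect a near tie, with no reward for the mRNA's earlier translation. You might then decide that both have reached the egg's limit.

They have not. Injected into yolk, the ef1αA plasmid gives about 3.5 times its cytoplasmic activity, while mRNA improves only slightly. Put 2–4 nL into the yolk of one-cell eggs, with plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL. Survival drops from about four fifths to two thirds, so inject a quarter more, and keep the yolk when you homogenize.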